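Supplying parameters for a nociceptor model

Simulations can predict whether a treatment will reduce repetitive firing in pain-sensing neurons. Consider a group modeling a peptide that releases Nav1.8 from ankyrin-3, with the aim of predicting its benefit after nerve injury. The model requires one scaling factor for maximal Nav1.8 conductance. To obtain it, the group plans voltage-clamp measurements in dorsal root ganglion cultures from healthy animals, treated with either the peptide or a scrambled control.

The factor must come from sensitized neurons. Resting cells give a ratio near one even with active peptide, so the model would wrongly predict no benefit.

Pretreat for 24 hours, add 250 µM 8-Br-cAMP for 30 minutes at 37°C, and record at once. Verify that stimulation increases control conductance. Then divide mean tetrodotoxin-resistant conductance in stimulated peptide cells by that in stimulated scramble cells, and apply this ratio only to the sensitized model. Evidence that cAMP stands in for injury is limited, so check the factor in neurons from injured nerves.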